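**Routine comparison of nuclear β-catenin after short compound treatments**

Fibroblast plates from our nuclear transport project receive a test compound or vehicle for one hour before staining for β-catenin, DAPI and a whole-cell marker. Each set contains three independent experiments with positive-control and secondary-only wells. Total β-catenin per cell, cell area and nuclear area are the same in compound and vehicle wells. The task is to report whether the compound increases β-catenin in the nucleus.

Nuclei brighten whenever β-catenin builds up throughout a cell, as it can after TGFβ, and such treatments call for dividing by cytoplasmic intensity. Here the total per cell and the cell geometry are unchanged. A brighter nucleus therefore reflects redistribution, and the ordinary nuclear intensity comparison answers the question.

1. Use images taken at identical, unsaturated settings, so that brightness is comparable between wells.
2. Segment nuclei on DAPI, which keeps the outlines independent of the signal being measured.
3. Calculate nuclear mean minus secondary-only nuclear background for each cell, to remove nonspecific fluorescence.
4. Take one summary per condition per experiment and compare compound with vehicle in pairs, because staining varies from day to day.
5. Check that the positive control rose, since a negative result is otherwise uninformative.
6. Report the change in nuclear β-catenin with its uncertainty, so that readers can judge its size. Agreement between staining and Wnt transcription is mixed across labs, so measure AXIN2 if you later wish to claim pathway activation.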